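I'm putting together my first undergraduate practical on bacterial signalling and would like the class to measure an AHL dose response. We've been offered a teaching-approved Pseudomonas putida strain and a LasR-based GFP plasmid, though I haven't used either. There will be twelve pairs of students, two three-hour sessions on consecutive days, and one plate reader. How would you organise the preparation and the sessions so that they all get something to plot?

I'd have students dose cultures on day one, grow them overnight, and read endpoints on day two. Each plate takes only minutes, so one reader is plenty.

A few weeks ahead, confirm that the plasmid replicates in P. putida, carries both lasR and its target promoter, and is covered by your teaching approval. Transform, freeze stocks and rehearse the exact class schedule with 3-oxo-C12-HSL. Look for low background and a clear plateau, since some strains make or degrade AHLs. Sensitivity varies between setups, so test up to at least 10 µM and adjust the class doses around your midpoint. If induction is poor, one possible cause is weak expression of the plasmid's lasR, as promoters such as Plac work in some Pseudomonas constructs but not others. Check that the plasmid responds in E. coli, or borrow an established E. coli K-12 LasR reporter.

Start overnight cultures the day before class, then supply them at OD600 0.05 in LB with antibiotic and 50 mM MOPS at pH 7, as alkaline medium destroys AHL. In session one, each pair prepares seven tenfold dilutions, giving 10 pM to 10 µM final, plus a solvent control. They add 20 µL to 180 µL of cells in triplicate, keeping DMSO at 0.1%. Three pairs per black, clear-bottomed plate makes four plates, with room for blanks, plasmid-free cells and your own positive control. Shake at 30°C in a humid box.

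In session two, read OD600 and GFP at about 485/520 nm. Students subtract blanks, plot GFP/OD against log dose and estimate the EC50. Dose a spare plate yourself and keep the rehearsal data, so everyone has something to plot.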